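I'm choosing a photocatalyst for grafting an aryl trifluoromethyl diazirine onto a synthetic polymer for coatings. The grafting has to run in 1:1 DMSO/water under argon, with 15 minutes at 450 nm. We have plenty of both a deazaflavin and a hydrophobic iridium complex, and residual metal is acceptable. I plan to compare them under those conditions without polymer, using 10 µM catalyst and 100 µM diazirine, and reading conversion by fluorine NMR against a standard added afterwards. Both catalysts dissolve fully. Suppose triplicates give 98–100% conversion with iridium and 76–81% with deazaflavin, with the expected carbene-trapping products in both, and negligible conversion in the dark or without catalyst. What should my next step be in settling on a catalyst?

The comparison uses the solvent, atmosphere, wavelength and time that the grafting requires. Iridium gives 98–100% conversion against 76–81% for deazaflavin, a gap much larger than the scatter. Supply and residual metal do not count against either, so what matters is whether something other than useful catalysis could have produced that gap.

The two catalysts probably absorb different fractions of the light at 10 µM. That would matter for ranking quantum yields, but better absorption at the required wavelength is a legitimate practical advantage. Both dissolve fully, so neither is handicapped by a lower real loading. Iridium is at the ceiling of the assay, which could only understate its lead.

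Diazirine loss could mislead if one catalyst mainly made the diazo isomer or destroyed the reagent by another route. Fluorine NMR distinguishes those species, however, and both reactions give the expected trapping products. The dark and catalyst-free controls exclude meaningful thermal reaction and direct photolysis. The standard goes in afterwards, so it cannot quench either catalyst or degrade under the lamp.

The real reaction also contains polymer. A hydrophobic iridium complex might associate with it, but activation close to the chains should tend to help, since the carbene is short-lived and readily captured by solvent. That competition with water and DMSO may limit grafting yield, yet both catalysts should generate the same carbene and face the same losses. Nothing described suggests a polymer that selectively quenches iridium, so I see no reason to extend the catalyst comparison.

I would choose iridium and move on to grafting the actual polymer under the stated conditions. In that first run, I would measure polymer-bound fluorine after thorough washing, alongside an identically washed dark sample, because conversion alone does not establish attachment. I am confident that iridium is the better activator under these conditions and fairly confident that it will graft at least as well, although the absolute yield remains to be measured.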